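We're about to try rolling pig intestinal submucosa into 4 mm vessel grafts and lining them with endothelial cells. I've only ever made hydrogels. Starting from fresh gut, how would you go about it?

I'd decellularize flat, roll, then seed.

1. Rinse fresh, chilled jejunum, slit along the mesentery and scrape away mucosa, muscle and serosa. Mark the luminal face. Look for smooth and wrinkled regions lying side by side, and use the smooth one for the innermost layer, since endothelium may survive much better there.
2. Shake in 0.1% peracetic acid with 4% ethanol for two hours in a fume hood, then wash thoroughly in sterile PBS. Add DNase treatment if DNA exceeds 50 ng/mg dry weight.
3. Wrap four or five layers, luminal face inward, around a 4 mm PTFE rod. Vacuum dry to bond them, suturing the seam if it lifts.
4. Disinfect again, rinse, leak test above 200 mmHg and coat with 20 µg/mL fibronectin.
5. Fill with 2 million cells/mL, rotate slowly for four hours, culture for two days with open ends, then increase flow gradually.

Seed flat offcuts from both regions first and follow them for seven days, to check that choice and catch toxic residue cheaply.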